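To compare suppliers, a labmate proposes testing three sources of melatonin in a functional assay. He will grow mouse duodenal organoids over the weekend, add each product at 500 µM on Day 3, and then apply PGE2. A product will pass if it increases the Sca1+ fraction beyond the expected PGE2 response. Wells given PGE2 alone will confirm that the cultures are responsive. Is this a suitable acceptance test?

As written, the test would reject perfectly good melatonin. At 500 µM, melatonin enhances Sca1 induction in mouse small intestinal organoids when pretreatment begins on Day 1, but it does not on Day 3. The PGE2 wells respond at either age, so he would be tempted to blame the suppliers for a scheduling problem.

He should passage early in the week and add each product on Day 1, followed by 500 nM PGE2. Day 2 is not a safe compromise, because it cannot be assumed to work. He needs vehicle, PGE2 alone, each product alone and each combination, plus a trusted melatonin stock with PGE2. All wells must share an age and exposure schedule. Borrowing PGE2 values from older cultures would exaggerate enhancement, since young ones respond more strongly.

A product passes when its combination lifts the Sca1+ fraction above vehicle by more than the two separate treatments do in total. Reduced budding is expected and reversible. If even the trusted stock fails, he should troubleshoot. Otherwise, he should buy from a supplier that passes on Day 1.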